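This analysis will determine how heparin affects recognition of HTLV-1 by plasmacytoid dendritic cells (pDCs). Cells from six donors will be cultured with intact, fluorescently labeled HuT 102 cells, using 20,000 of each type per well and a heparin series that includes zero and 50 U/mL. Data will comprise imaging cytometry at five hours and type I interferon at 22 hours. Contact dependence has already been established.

The conventional analysis would fit an inhibition curve, which assumes that heparin competes as it would for free virions. Here the virus lies within a surface matrix that probably limits competition, and heparin may bind that matrix to pDCs. We therefore predict increased contacts and interferon. Because support is sparse, tests will be two-sided and no effect size will be assumed.

Three outcomes will be analyzed separately.

1. Interferon will be expressed as the log ratio of treated to untreated wells within each donor at each dose.
2. Contact frequency will equal conjugates / (conjugates + single pDCs + single infected cells), using about 8,000 events with CD123 staining and visual confirmation of pairs.
3. Transmission will be measured in parallel reporter T-cell cultures, where we anticipate no detectable change.

The envelope's receptor-binding domain will verify that inhibition is detectable. An increase with heparin will not be grounds for rejecting a run. Higher contacts and interferon, alongside an unaltered TLR7 agonist response, will be reported as supporting adhesion, although they cannot prove bridging.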